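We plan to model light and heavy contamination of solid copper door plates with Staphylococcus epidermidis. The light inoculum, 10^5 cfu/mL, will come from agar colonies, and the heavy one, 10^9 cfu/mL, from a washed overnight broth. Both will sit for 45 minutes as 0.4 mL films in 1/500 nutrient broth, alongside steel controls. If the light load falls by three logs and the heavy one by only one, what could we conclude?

It would be tempting to say that numbers had overwhelmed the agent, but that reading assumes a limited ration. Where the agent comes from a bulk solid, what the targets absorb may be replaced, and a weaker effect may have another cause entirely.

Your door plate holds vastly more copper than the film ever will. Your two inocula also differ in how they are grown. You could therefore report that copper fails under heavy contamination when you had really compared two physiological states.

In E. coli, liquid-grown cells are harder for copper to kill than agar-grown ones, while the log reduction of agar-grown cells can be much the same at 10^9 as at 10^5 cfu/mL. Ongoing dissolution and contact killing are a plausible but unproven explanation. Laboratories have had mixed results on density, and for a staphylococcus both points are suspicions to test.

As designed, you could conclude only that the two preparations differ. To learn why, make one dense suspension from agar and dilute it to 10^9, 10^7 and 10^5 cfu/mL. Expose these together, each with its own steel control, for at least three independent cultures. Regress log reduction on log density, treating coupons without survivors as lower bounds. Include broth-grown cells at one matching density to test the growth method. Attribute protection to crowding only if the reduction falls among cells grown the same way.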